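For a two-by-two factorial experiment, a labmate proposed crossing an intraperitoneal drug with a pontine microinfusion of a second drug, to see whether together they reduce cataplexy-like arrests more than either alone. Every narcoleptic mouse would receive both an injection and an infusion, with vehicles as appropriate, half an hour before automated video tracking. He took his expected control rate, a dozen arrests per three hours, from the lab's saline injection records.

Even the double-vehicle group gets a pontine cannula and a fresh infusion. That combination can erase about 95% of arrests, whereas injected saline alone preserves them. His controls may therefore average 0.6, leaving little room for one drug to lower counts, let alone two. Only large increases would stand out.

He should replan around that rate and, since it is not well established, measure it in pilot mice given both vehicles. If it is near zero, he must raise it before running the factorial.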